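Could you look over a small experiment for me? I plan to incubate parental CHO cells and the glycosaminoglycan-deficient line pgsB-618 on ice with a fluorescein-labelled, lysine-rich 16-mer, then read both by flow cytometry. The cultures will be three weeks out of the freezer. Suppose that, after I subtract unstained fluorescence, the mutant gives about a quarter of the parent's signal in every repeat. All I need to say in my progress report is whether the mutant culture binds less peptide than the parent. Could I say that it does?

Your report needs only the direction of the difference, and the gap you describe is wide. That makes the ordinary comparison sufficient.

A deficient CHO stock can harbour cells that make heparan sulfate, and they can become the majority within weeks. This matters when someone reads similar signals as evidence that glycosaminoglycans play no part, or uses the gap to say how much they contribute. Those claims call for antibody staining at the assay passage. However, cells that bind like the parent can only pull the mutant's signal towards the parent's. They could have made your gap smaller, but they could not have produced it.

Keep your plan as it is. Use equal cell numbers and the same peptide concentration, wash both samples alike, and acquire live single cells at the same settings. Subtract each line's own unstained value and compare the lines across your repeats. With the readings you suppose, write that the mutant culture binds less peptide than the parent.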